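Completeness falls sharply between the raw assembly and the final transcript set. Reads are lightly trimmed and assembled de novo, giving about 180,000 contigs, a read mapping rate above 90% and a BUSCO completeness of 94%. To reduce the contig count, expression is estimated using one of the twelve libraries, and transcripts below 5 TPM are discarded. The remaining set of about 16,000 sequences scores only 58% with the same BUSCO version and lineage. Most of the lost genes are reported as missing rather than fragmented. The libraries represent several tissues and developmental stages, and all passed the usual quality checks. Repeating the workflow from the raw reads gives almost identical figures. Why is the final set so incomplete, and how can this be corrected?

The expression filter is almost certainly responsible. You estimated abundance from one library, so genes expressed mainly in other tissues or stages scored near zero and were discarded. A cutoff of 5 TPM is also high enough to remove many real genes within that library. This explains why the BUSCOs are missing rather than fragmented, and why repeating the workflow changes nothing.

There is no need to reassemble. Quantify all twelve libraries separately against the 180,000 contigs with Salmon, and keep transcripts reaching about 1 TPM in any one library. Avoid averaging across libraries, which penalises tissue-specific genes. To confirm the cause, look up the contigs for the lost BUSCOs in the original full table and check their expression across samples.

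Try cutoffs of 0.5, 1 and 2 TPM, and choose the strictest that keeps completeness within about two points of 94% and preserves the mapping rate. If losses persist, filter on expression summed per gene, since reads get divided among isoforms, and rescue transcripts with a convincing protein match.

If the set is still too large, reduce redundancy with EvidentialGene or CD-HIT-EST at 95 to 98% identity. Ending up with 50,000 or more transcripts is normal. For differential expression, keep this broad reference and remove low-count genes later with edgeR's filterByExpr.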